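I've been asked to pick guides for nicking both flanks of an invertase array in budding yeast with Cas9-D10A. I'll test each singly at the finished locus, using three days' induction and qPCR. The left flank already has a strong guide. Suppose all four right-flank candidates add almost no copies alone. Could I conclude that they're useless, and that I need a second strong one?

That conclusion assumes that the most active parts make the most productive whole. But output often peaks before effort does, as extra effort starts feeding unwanted outcomes. I think of polymer coatings on implants: a very thin layer can prevent scarring while barely changing wetting, and a thick one can worsen it, probably through roughness.

My solo assay could mislead me as a wetting test would. I might discard useful partners and then build a slower pair.

So no, I couldn't conclude that. In yeast arrays, a guide that does almost nothing alone can multiply a strong partner's effect, while two strong nicks can be less than additive or fail, possibly through simultaneous breaks. I'll combine each candidate with the left guide, in triplicate, beside singles and a no-guide control. If I find a moderate guide, a third to half as active in that construct, I'll add it. Absolute copies gained per generation will decide.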